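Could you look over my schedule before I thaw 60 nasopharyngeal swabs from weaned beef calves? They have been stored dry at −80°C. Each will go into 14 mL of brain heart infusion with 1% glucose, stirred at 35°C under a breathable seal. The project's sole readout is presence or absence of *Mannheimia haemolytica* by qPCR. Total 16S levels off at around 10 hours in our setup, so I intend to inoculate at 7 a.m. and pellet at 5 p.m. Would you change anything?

Your schedule is suitable, so keep the 5 p.m. harvest.

Stopping when total 16S flattens causes trouble when the panel includes a species that rises late. *Histophilus somni* and *Pasteurella multocida* can go on increasing in this broth until around 14 hours, and their harvest has to be set from individual curves in known-positive swabs. Your only target is *M. haemolytica*, which tends to level off at about 8 hours, ahead of the total. You have no late grower to wait for.

I would run it this way.

1. Start the swabs in separate vessels at 7 a.m., with your usual positive swab, negative swab and uninoculated broth controls.
2. Pellet 1 mL from each at 5 p.m., and extract or freeze the pellets.
3. Run the species-specific qPCR with consistent DNA input and your validated cutoff. Growth timings are approximate, so confirm as usual that the positive control stands well clear of the negative.
4. Report detected or not detected. Copy numbers after incubation cannot tell you how heavily a calf was colonized.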